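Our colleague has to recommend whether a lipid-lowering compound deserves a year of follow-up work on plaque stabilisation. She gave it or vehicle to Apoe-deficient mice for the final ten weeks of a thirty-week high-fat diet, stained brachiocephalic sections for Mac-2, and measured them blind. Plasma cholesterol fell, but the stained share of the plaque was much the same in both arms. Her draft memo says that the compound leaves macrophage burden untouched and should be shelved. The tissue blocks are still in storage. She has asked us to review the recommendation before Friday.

The decision should wait, because it rests on a quantity she has not yet measured. Mac-2 is galectin-3, which only some plaque macrophages display. Their share shrinks as lesions advance, so after thirty weeks of fat feeding the stain may miss most macrophages in the vehicle arm. Statins and cholesterol withdrawal raise that share, and her compound might too. Treated plaques could then hold fewer macrophages while staining just as much. Blind scoring cannot recover unlabelled cells.

She should return to the blocks and do the following.

1. Stain for CD68 and use it to compare total macrophage content. This is the result on which the memo depends.
2. Label galectin-3 and nuclei on the same sections, or use neighbouring sections. Count over the whole plaque in three to five sections per mouse.
3. For each mouse, divide the double-positive count by the total CD68-positive count. Report this fraction, f, separately as a description of phenotype.
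4. Check that the compound-to-vehicle CD68 ratio roughly matches the Mac-2 ratio multiplied by f(vehicle)/f(compound). If f were 0.3 with vehicle and 0.6 with compound, equal staining would imply half as many macrophages. This is only a consistency check, since areas and counts differ. She must use her own f values, which may depend on antibody, threshold and artery.
5. Look for overlap of CD68 with smooth muscle actin, because smooth muscle cells can acquire CD68. They can also lose actin, so only lineage tracing would settle their origin.
6. Measure collagen, smooth muscle and necrotic core before judging the prospects for stabilisation.

If CD68 also rules out a worthwhile reduction, her argument about macrophages stands. If it falls, she was about to shelve the compound for the wrong reason. Friday's memo should say that Mac-2-positive area was similar and total macrophage content remains undetermined.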